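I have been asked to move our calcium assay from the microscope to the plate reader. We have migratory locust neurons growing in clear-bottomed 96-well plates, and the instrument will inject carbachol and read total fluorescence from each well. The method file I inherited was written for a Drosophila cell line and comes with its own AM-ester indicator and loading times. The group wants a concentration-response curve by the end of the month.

If I simply run that file, I could get a shallow curve and wrongly call the neurons insensitive. Cultured locust neurons quickly pack several common AM dyes into compartments and expel them. In an unperfused well, both trapped and expelled dye still contribute light, so a bright reading would prove little.

I will start with Cal-520 AM. After a 10-minute wash in L15 with 10 mM HEPES, pH 7.3, I will load at 8 µM in that medium for 90 minutes at 30 °C, then rinse. Under the microscope, I want diffuse fluorescence without puncta.

Next, separate wells get 5 µM calcimycin at the beginning or end of a mock run. This ionophore bypasses receptors, so a feeble rise implicates the dye. If only late wells respond poorly, I must shorten the run or revise loading.

Experimental wells will finish with calcimycin too, letting me express each background-corrected rise in ΔF/F as a percentage of the ionophore peak. The recipe comes from microscopy, so the curve waits until it passes in plates.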